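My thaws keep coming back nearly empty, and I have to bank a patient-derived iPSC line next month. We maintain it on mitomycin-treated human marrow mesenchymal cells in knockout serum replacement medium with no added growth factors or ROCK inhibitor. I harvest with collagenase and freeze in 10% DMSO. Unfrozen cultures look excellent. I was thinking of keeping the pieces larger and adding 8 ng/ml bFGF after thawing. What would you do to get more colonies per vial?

I would drop both changes and try freezing single cells, still without bFGF.

Clumps are normally preserved because isolated pluripotent cells die easily, but that rule depends on the culture system. On human mesenchymal feeders without added bFGF, Accutase single cells can give more colonies per vial. Most of them die, yet there are probably so many more potential founders that you come out ahead.

Adding bFGF would work against you. On these feeders, even 4 ng/ml can cost half or more of single-cell colonies in unfrozen embryonic cultures, and it depresses recovery after thawing too. Delaying it for two days only partly avoids the loss.

1. Choose matched wells that have gone several passages without bFGF. Harvest half your present way.
2. Rinse the others with PBS and give each 1 ml of Accutase, assuming six-well plates. Hold at 37°C until the colonies disperse readily, starting with about nine minutes and adjusting by eye.
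3. Pipette gently into single cells and add about 4 ml of medium.
4. Strain out aggregates, count, and centrifuge at about 200 × g for five minutes.
5. Freeze both sets with your DMSO procedure at one well per vial.
6. Thaw each vial onto fresh mesenchymal feeders, putting one-sixth into each of three wells. Use bFGF-free medium at every feed.
7. At about day 12, count alkaline phosphatase-positive colonies that look undifferentiated. Six times the mean is your yield per harvested well.

Run this pilot before committing the line, because the evidence is slim and I cannot promise a particular gain or vouch for long-term quality. Bank by the better method once recovered cells pass pluripotency marker and karyotype checks. Single-cell handling can enrich abnormal clones, so vigorous growth alone is not enough.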